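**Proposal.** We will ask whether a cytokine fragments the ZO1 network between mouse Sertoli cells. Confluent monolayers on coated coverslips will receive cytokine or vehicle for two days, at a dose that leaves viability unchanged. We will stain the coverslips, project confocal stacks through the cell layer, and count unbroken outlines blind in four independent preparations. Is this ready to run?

**Review.** Dying cells could leave gaps, but your dose removes that concern. I also considered whether mere presence of a component was being accepted as evidence of a complete structure, which makes damage easy to miss. That happens in testis cross-sections, where ZO1 and occludin can colocalize basally despite fragmentation, and it is why continuity in tissue requires confocal surface views of whole tubules.

That error needs a view that hides the connections, however. Your cells lie flat on glass, so the network already faces the objective, with every border visible along its length. You are scoring the very continuity that you ask about. Run it as written.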